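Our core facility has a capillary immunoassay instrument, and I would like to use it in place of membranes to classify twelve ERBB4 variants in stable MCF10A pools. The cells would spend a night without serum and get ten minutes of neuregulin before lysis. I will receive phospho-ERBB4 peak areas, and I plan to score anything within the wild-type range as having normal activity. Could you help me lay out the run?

The most important change comes before the lysates reach the instrument. With that starvation and pulse, MCF10A cells carrying an activating variant can have the same ERBB4 phosphorylation as wild type, and capillaries will be reading the same lysates a membrane would. Score such peaks as "undetermined". Prolonged EGF withdrawal brings out the difference, so arrange the work as follows.

1. Start all pools at a similar early passage. Wild-type expression is lost over ten or more weeks in EGF medium while S303F expression is retained, so old stocks distort the comparison.

2. Put wild type and S303F in every batch. S303F is a known activating variant and shows whether the batch can reveal an increase.

3. Wash out the maintenance medium and culture for eight days without EGF, keeping serum at 10%. Give half the dishes of each pool 50 ng/mL neuregulin-1β and leave the others without it.

4. On the starting day, also seed 96-well plates at 2,000 cells per well in those media. Read viability on days 0 and 8, divide the later value by the earlier, and express the result relative to wild type.

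5. Lyse the dishes on day 8 with phosphatase inhibitors. Measure phospho-ERBB4, total ERBB4 and a loading control within the instrument's linear range.

6. Divide each phospho peak area by the loading control and, separately, by total ERBB4. Compare both with wild type from the same medium.

Where phospho/total is raised, report support for more activation per receptor. Where phosphorylation merely keeps pace with total ERBB4, report that the increase points to abundance. Enter the remaining variants as "not detected in this model" if S303F rose above wild type, and rerun them from fresh cultures if it did not.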